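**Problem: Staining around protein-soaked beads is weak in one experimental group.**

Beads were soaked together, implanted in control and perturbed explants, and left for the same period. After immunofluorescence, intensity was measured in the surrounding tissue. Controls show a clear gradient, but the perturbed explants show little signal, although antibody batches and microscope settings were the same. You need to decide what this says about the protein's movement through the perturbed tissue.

**Possible cause:** The beads may have stopped being equivalent. In some altered tissues, a bead can lose about half its signal within hours, and an initially strong gradient can almost disappear. Masking the bead at one endpoint conceals this.

**What to do:**

1. Unmask the beads and read a narrow strip just inside the perimeter of each. This is the essential check. If pixels saturate, take an extra, shorter exposure with common settings across groups.
2. Repeat with earlier fixations, for example at one, two and four hours, handling the groups side by side.
3. Read the tissue separately in 10 µm rings to roughly 200 µm. Subtract the appropriate blank-bead background from strip and rings. Use one reference throughout, such as the earliest controls' mean first ring.
4. Integrate each profile and fit its decay, letting residuals decide the model. An exponential is straight on semilog axes. A power law follows log I = a + b log d, for intensity I at d micrometres from the edge, with decay slope b and log intensity a at 1 µm.
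5. Test bead signal first, using a group-by-time ANOVA with confidence intervals. See whether the intercepts agree, but treat them only as support, since they derive from tissue.

**Reading the outcome:**

- If beads match, attribute area and slope differences to the tissue.
- If beads diverge, report depletion and compare tissues at earlier times when they matched.
- If you have only a depleted endpoint, state that the two effects cannot be separated. Dividing by the remaining bead signal is unvalidated and ignores earlier output.
- Call a gradient steady only if consecutive profiles agree within that group.

**Cautions:** These timings rest on one ligand in one tissue, and some perturbations cause no detectable depletion, so run your own time course. A dimmer bead may mean faster release or less stable protein, and may not account for the whole loss.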